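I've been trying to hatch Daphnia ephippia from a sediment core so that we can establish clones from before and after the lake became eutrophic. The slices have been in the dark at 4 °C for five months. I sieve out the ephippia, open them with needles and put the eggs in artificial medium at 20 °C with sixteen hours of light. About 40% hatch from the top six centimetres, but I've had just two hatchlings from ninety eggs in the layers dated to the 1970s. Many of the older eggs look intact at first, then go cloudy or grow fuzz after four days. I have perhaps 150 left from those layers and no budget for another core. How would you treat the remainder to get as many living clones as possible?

I'd stop opening them all, and first test a brief surface disinfection on spare eggs. Many old eggs are probably already dead, with mould following, but needle damage and infection are losses you can prevent.

Keep the remainder cold and dark while you practise on recent material. Compare untreated eggs with eggs given one or five minutes in household bleach diluted 1:100, followed by three sterile rinses. Adopt bleach only if hatching holds up. Clouding within a day of opening suggests injury, while fuzz on previously developing embryos suggests infection.

Then work in batches of about thirty. Incubate cleaned, unopened ephippia individually in well plates of sterile filtered medium at 15 to 20 °C, under daylight fluorescent tubes for sixteen hours daily, since blue and near-UV light encourage hatching. After two weeks, open the unhatched ones under medium, without touching the eggs, and incubate again. Check daily and discard mouldy eggs. Give any that remain sound another month cold and dark, then retry.

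Move each hatchling promptly into its own 20 to 50 mL of medium with algae, and split the clone into backup jars at its first brood. At your present rate, expect only three or four more hatchlings, so sieve leftover sediment and consider the youngest layers that still predate eutrophication.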